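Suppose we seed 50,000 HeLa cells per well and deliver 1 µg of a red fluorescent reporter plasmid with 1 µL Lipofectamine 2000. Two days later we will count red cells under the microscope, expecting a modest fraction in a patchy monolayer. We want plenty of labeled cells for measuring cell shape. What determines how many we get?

Usable yield is Y = N × v × p, where N counts floating plus attached cells, v is the viable fraction, and p is the red fraction among viable cells. Scoring the monolayer approximates only p, missing that lipofection can kill over half the culture, largely through caspase-dependent apoptosis. Blocking caspases raises the living count, Nv. Assuming for this calculation that p stays fixed, Y rises proportionally. In practice, the expressing fraction by microscopy can also roughly triple. Therefore, add the caspase inhibitor Q-VD-OPh at 100 µM, 20 minutes before the complexes, and maintain it for 48 hours.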